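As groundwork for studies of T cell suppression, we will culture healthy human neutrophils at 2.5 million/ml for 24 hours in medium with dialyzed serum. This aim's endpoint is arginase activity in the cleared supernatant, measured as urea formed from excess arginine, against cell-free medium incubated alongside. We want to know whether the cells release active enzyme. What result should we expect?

Background enzyme from serum is a natural worry, but the matched medium accounts for it.

An early sample and an enzyme assay can be a misleading pair, since the capacity to consume a nutrient appears long before the nutrient runs out, leaving quicker signals in charge. Indeed, neutrophils release a small stimulant within minutes, and their 24-hour medium can increase T cell division. Arginase dominates only after about 48 to 72 hours of conditioning.

That causes an error when activity is used to forecast proliferation. This aim asks only whether active enzyme is released, and its assay contains no T cells. The stimulant may well be in every tube without changing the answer. Expect activity clearly above background. Keep the 24-hour harvest, run the usual blanks and urea standards, and report the released activity as planned.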